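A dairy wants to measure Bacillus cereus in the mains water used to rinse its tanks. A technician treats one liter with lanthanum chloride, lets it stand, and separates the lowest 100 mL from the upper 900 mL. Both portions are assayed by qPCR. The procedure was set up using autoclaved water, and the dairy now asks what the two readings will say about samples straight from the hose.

Suppose flocs capture a fraction p of the cells, while the rest stay evenly suspended. The lowest tenth then holds E = p + 0.1(1 − p), measured as 100C_lower / (100C_lower + 900C_upper), where C is target concentration. Thus E near 0.1 means nothing was captured.

That can happen in non-autoclaved mains water despite success after autoclaving, probably because alkalinity is insufficient. Shifting pH between 7 and 9 does not raise p. Instead, dissolve 20 mM sodium bicarbonate before adding 0.2 mM lanthanum chloride. The gain is species-dependent and thinly documented, so confirm that E exceeds 0.6 in spiked hose water.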